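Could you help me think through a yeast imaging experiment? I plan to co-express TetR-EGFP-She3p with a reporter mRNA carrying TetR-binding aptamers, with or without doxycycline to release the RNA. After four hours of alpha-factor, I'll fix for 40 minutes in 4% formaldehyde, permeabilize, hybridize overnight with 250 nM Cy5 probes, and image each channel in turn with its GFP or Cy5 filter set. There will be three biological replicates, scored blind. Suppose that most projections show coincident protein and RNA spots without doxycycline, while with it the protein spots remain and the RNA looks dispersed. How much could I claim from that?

The telling detail is that the protein spots remain with doxycycline while the RNA spots disappear. With any two-colour overlap, one wonders whether a bright spot in one channel is leaking into the other, and that condition answers the question. If EGFP were producing the Cy5 spots, they would persist wherever the green spots did. If Cy5 were producing the green spots, those would vanish when the RNA dispersed.

Leakage was unlikely anyway. EGFP emits near 510 nm and Cy5 near 670 nm, and you image them in turn with separate filter sets. A Cy5 filter set barely excites EGFP and blocks nearly all its emission, and the reverse is also true. Bleed-through does not explain your result.

You could therefore claim that the reporter mRNA co-localizes with TetR-EGFP-She3p in mating projections, and that doxycycline abolishes this enrichment while the fusion stays localized. Because doxycycline releases TetR from the aptamer, this is good evidence that binding to the fusion is what places the RNA there. The persistent protein spots also show that the drug has not simply prevented She3p from reaching the projection. Fixation and hybridization are shared by both conditions, so they give no reason for the difference.

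For the figure, report the fraction of projections with an RNA spot at the protein spot in each condition, showing the three biological replicates separately. Add the ratio of Cy5 intensity in the spot to that in the rest of the cell, and display both conditions with identical exposure and contrast.

Fixed cells show where the RNA ends up, so word the conclusion in terms of localization, leaving speed and route of movement aside. A fair statement would be: "Tethering to She3p directs an aptamer-tagged mRNA to mating projections, and this localization is controlled by doxycycline."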